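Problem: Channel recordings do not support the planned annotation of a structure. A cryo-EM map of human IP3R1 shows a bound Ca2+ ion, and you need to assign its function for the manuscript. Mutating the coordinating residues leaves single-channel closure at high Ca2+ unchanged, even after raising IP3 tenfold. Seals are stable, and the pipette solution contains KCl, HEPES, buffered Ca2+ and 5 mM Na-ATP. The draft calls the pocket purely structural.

Likely cause: Without Mg2+, this much ATP saturates the receptor, whose EC50 for free ATP is around 150 µM. Inhibitory-site mutants can then look entirely normal, and extra IP3 does not help.

Remedy: Make 100 µM Na-ATP, 1 µM IP3 and zero Mg2+ your primary condition. Expect a similar peak at higher Ca2+. Choose a suitable chelator, then recalculate and measure free Ca2+, because dilute ATP buffers it poorly.

Test 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+, extending upward until wild type declines. Add replicates along that decline and fit each limb separately. Retain 5 mM ATP as the second condition, and recheck differences at 10 µM IP3.

Interpretation: An inhibitory assignment is supported if mutants activate normally, remain shut without IP3 and stay more active than wild type on the falling limb. Look also for slower puff decay in expression-matched cells.

Caution: Masking has been shown for only one site, and its mechanism is untested. If both ATP levels give matching curves, report no detectable effect under those conditions.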